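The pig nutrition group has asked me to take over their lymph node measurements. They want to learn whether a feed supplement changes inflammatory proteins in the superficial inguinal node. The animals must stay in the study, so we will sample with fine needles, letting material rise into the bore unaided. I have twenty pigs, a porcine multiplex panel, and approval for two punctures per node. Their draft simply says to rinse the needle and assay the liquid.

The draft leaves out the decision that matters most, which is which liquid to assay. I would naturally choose the first puncture, from undisturbed tissue. Yet I am diluting microliters about a hundredfold, and a clear tube may contain very little. First passes tend to yield less protein and less consistent profiles, which could bury a feed effect. Perhaps the first puncture loosens tissue for the second, although that is untested.

This will be my procedure.

1. I will enter the same node twice with fresh 23G needles, and flush each four times with 1 mL of ice-cold PBS, giving eight tubes.
2. I will centrifuge at 400 g for five minutes, store every supernatant separately at −80°C, and combine only the pellets.
3. I will assay pass two, flush one. Adding later flushes would only weaken it. Color goes in the log but is no reason by itself for exclusion.
4. For at least some pigs, I will fill an identical needle from a skin prick, flush it with 1 mL of PBS, and treat it like an aspirate. Serum at 1:100 gives another comparison.
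5. Holding the detection rule fixed, I will count proteins present in each aspirate and undetected in its control. A large count means blood alone is a poor explanation.
6. I will examine the cells. Few monocytes and enriched follicular helper T cells argue against much blood. In people, scarce MAIT and Vδ2 T cells help too, but I cannot assume those markers transfer.

The case for pass two is slim and comes from healthy human neck nodes. Before committing, I will run both first flushes from several pigs and compare that count, overall abundance, and correlation between animals.

I will describe hits as enriched in the aspirate, since they could come from lymph or damaged cells as well as local secretion.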